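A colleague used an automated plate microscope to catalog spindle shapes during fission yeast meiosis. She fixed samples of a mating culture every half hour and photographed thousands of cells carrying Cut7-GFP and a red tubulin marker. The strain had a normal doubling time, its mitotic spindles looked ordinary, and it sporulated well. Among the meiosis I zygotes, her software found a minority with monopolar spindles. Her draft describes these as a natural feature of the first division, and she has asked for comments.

The draft should not call these spindles natural yet. Monopolar spindles are what loss of Cut7 produces, and a tagged motor can support growth and mitosis while falling short in meiosis I. Good sporulation offers little reassurance, because abnormal spindles often finish dividing. Photographing thousands of fixed cells does not help when every one carries the same fusion. My working expectation is that the tag makes a minority of meiosis I spindles collapse.

The essential addition is a strain with untagged Cut7 and the same tubulin marker, handled identically. Define monopolar and collapsed spindles beforehand, and score both strains from the tubulin channel. Examine each in rich-medium mitosis, mating-medium mitosis and meiosis I. The vegetative cells among the zygotes will show whether the medium alone brings out the defect.

Still images cannot distinguish a spindle that has yet to become bipolar from one that has collapsed, so film all six groups as well. Collect a stack each minute for three to four hours, continuing through spindle breakdown. Divide the length traces into assembly, metaphase plateau and anaphase elongation, and compare duration, length, velocity and defect frequency within each. About 20 cells per group will expose large shifts, but occasional collapse needs more. Seeing none in n cells only caps the rate near 3/n, so it takes about 60 clean cells to argue for less than 5%.

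If collapse exceeds the untagged frequency, build the catalog from the untagged strain or another validated tag. Should she also want Cut7 levels, she should use only a phase that matches the control. From sum projections, she can divide the integrated, background-subtracted GFP line scan by its tubulin counterpart, noting that the fusion may not reflect native amounts.

Few constructs have been examined this way, so her own comparison must settle how much this one matters.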